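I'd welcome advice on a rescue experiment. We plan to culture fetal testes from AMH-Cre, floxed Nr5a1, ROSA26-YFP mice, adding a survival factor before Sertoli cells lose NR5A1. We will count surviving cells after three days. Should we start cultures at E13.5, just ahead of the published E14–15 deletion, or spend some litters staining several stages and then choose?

Your treatment has to precede an event whose timing you have borrowed. A literature date is a latest limit, since nobody detects a change at stages they haven't sampled. If NR5A1 is already gone when you dissect, you will be testing reversal, and could wrongly decide that the factor cannot prevent damage.

I would stain first. AMH-Cre can activate the reporter in essentially every Sertoli cell by E12.5, and NR5A1 can disappear by E13.5. Not every lab finds this, so check your colony. Begin with YFP and NR5A1 staining at E12.5. If labeling is complete, add E11.5, sexed by PCR, because only an earlier sample can bracket onset. Extend to E13.5 and beyond while protein persists, and start your cultures at the last stage that still has normal NR5A1.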